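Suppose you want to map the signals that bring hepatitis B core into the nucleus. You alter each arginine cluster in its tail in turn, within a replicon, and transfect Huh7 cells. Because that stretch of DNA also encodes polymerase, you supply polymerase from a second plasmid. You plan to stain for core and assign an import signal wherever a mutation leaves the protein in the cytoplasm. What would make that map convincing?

You must show that the mutation is what emptied the nucleus. Reports indicate that too much polymerase plasmid itself weakens nuclear accumulation in this system, so chasing full replication could hand you a false import signal. Begin with less than one part polymerase plasmid to five parts replicon by mass, and also leave it out altogether.

Next, measure wild type, which can be quite nuclear, especially early or at low expression. Match dose, timing and antibody, and blot for comparable core levels. Shortlist a cluster only if its mutant is less nuclear than wild type without added polymerase too.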